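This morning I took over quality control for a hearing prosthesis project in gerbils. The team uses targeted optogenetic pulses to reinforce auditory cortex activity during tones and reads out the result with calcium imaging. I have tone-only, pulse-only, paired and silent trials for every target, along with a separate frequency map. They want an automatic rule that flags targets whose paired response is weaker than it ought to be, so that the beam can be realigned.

What counts as too weak may depend on whether the tone drives the cell. With whisker input in mouse cortex, well-driven targets add their two responses almost fully, whereas untuned and oppositely tuned targets lose around 0.1 ΔF/F to the inhibition that the input recruits. If sound acts similarly, demanding the sum from everyone would flag properly aimed off-frequency cells. Lowering everyone's benchmark would hide real faults in tone-driven cells.

So I will group targets using the frequency map and their tone-versus-silence responsiveness. With P for pulse alone and S for tone alone, strongly driven cells keep the undiscounted benchmark P + S. The remainder are judged against P + S − D.

I cannot assume that either the pattern or its size carries over to gerbil hearing. Using sessions with stable pulse-only responses, I will estimate D = P + S − C per group, where C is the paired response, and check that it nears zero in the best-driven cells. I will repeat this whenever laser power changes, since D may depend on P.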